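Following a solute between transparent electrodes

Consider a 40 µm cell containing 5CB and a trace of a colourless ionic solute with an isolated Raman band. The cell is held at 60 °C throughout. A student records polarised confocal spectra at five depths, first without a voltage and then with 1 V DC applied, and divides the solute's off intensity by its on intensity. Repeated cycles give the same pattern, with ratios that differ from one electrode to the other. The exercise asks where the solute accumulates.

A hasty answer might dismiss this depth pattern as a focusing artefact and so discard a real concentration change. That artefact arises when a field reorients a nematic liquid crystal. The refractive index changes, the focal volume shifts and distorts, and off/on ratios acquire a depth-dependent optical factor. Each spectrum must then be normalised to a polarisation-insensitive band of the host.

Here, however, the temperature is 60 °C, well above the clearing point of 5CB at about 35 °C. The host is an isotropic liquid with no director to switch. Neither so small a field nor the movement of a trace solute appreciably changes its refractive index. Collection efficiency may vary with depth, but it is the same in both states and cancels.

The student should therefore use the ordinary ratio. Subtract the baseline, integrate the solute band and calculate I_off/I_on at each depth, taking uncertainties from the repeated cycles. Values below one indicate accumulation under voltage, and values above one indicate depletion, averaged over the sampled volume.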